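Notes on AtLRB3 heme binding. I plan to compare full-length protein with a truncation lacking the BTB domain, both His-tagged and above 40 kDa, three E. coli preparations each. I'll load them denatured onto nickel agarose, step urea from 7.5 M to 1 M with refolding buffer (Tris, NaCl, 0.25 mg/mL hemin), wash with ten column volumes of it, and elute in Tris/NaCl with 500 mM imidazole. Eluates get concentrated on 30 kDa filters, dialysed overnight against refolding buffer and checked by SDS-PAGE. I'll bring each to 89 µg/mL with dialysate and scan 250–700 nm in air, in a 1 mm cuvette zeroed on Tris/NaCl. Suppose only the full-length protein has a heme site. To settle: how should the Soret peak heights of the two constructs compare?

Let's start with what is in the cuvette. We elute without hemin, but then dialyse against refolding buffer and dilute with that dialysate, so we put hemin back. At 0.25 mg/mL and about 652 g/mol, that is roughly 380 µM. Our protein, at 89 µg/mL and above 40 kDa, is at most about 2.2 µM. We have around 170 hemins per protein, and our Tris/NaCl blank subtracts none of them.

Now we can put rough sizes on the signals. Free hemin has a broad Soret band near 385 nm, with an extinction coefficient around 50,000 per molar per centimetre, giving an absorbance near 2 in our 1 mm cell. A fully occupied site, at around 100,000, gives only 0.02. Binding might shift that small contribution to a longer wavelength, but it would still sit on a huge shoulder.

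Could we have much less free hemin than the recipe says? It does aggregate, precipitate and cross dialysis membranes poorly. However, we dilute with the outside solution, and we would need to lose about 99% of it before the background fell to the size of the bound signal. Uneven losses are more likely just to add scatter. Hemin could also stick nonspecifically to either refolded protein, but even several per molecule would be minor here.

So we should expect essentially equal Soret heights for both constructs, dominated by free hemin, even though only the full-length protein has a site. The real difference, about 1%, will be lost in preparation differences. To see it, we should remove free hemin and imidazole by gel filtration into hemin-free buffer, blank on that buffer, and scan at matched molar concentrations in a 1 cm cell, alongside a protein-free mock preparation. A substoichiometric hemin titration would then help us distinguish a saturable site from sticking.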